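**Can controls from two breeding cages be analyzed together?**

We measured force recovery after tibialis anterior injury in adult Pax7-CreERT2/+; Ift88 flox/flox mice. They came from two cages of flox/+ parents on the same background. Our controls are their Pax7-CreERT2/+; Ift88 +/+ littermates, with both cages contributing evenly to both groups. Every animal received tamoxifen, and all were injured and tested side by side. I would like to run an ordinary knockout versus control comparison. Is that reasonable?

**Best answer**

Yes, go ahead. The thing to check with this cross is whether any controls are tamoxifen-treated, Cre-positive flox/+ mice. Losing a single Ift88 allele in adult muscle stem cells can lower ciliation and impair repair, although the size of that deficit is poorly established. Counting such animals as controls makes the knockout look milder than it is.

Your breeders are flox/+, but every control you measured is +/+. Their stem cells keep both copies, so that dilution cannot occur. They also match the knockouts for the Cre allele and tamoxifen exposure, which makes them the right comparison.

Express each mouse's tetanic force as a percentage of its own preinjury value. Then compare genotypes with the mouse as the experimental unit, accounting for repeated measurements if you tested on several days. Handle cage or litter as you normally would, and report the difference between groups with its confidence interval. You have no reason to drop any controls or to adjust the effect for gene dosage.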